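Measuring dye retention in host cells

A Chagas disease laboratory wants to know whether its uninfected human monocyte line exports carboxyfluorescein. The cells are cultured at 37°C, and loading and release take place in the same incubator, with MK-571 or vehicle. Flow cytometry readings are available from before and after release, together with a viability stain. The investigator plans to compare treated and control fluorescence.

Assaying at growth temperature can conceal efflux when that temperature is low. Trypanosoma cruzi epimastigotes, grown at 27°C, probably export dye too slowly there for inhibition to show clearly, so they are tested at 37°C as well. These monocytes already grow and are assayed at 37°C, and no second temperature is needed. Proceed with the planned comparison. Gate at the vehicle control's 95th percentile, subtract its positive percentage, and divide the treated median by the control median. Given similar loading and good viability, extra retention supports ABCC-like export.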